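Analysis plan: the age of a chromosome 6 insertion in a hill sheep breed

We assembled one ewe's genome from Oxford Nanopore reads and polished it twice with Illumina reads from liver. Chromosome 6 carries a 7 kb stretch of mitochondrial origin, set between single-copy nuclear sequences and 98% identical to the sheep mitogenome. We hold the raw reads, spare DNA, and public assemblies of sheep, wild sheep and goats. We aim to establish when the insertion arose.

A sequence like this is a consensus of whichever reads were placed at the locus. Mitochondrial reads are abundant, and assembly or polishing can apparently substitute their bases for those of a nuclear copy (NUMT) while leaving its flanks correct. A copy that is really 90% identical can then read as 98% and seem about five times too young. This mechanism is inferred, and most loci are consistent between assemblies, so we will test ours before dating it.

1. We will find the flanks in independent sheep and related assemblies, scoring absence only where they join directly.

2. We will align every copy to one mitogenome, concatenated twice to allow for circularity, and tabulate identities. This is the deciding step. Orthologues should be nearly equal, so a copy several points above the others is suspect.

3. If copies disagree, or ours is the only one, we will rebuild it from raw nanopore reads anchored in the flanks, without the Illumina polish. Failing corroboration, we will report the identity as unverified and the insertion as possibly much older than it implies.

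4. We will bracket the age using several genomes, since introgression and misassembly can mislead. Sharing puts the insertion before a split, and an empty site suggests it came afterwards.

5. We will date corroborated alignments longer than 150 bp, omitting the control region. Below about 10 million years and above 80% identity, we will reconstruct the clade's ancestral mitogenome, of age T, and calculate (1 − f) × T. Here f is the fraction of ancestral-to-modern differences at which the NUMT has the modern base. For an older insertion we will use K/(Vmt + Vnuc), where K is the Kimura distance to mtDNA and Vnuc is about 2.2 × 10⁻⁹ per site per year. Vmt is this segment's distance divided by twice the divergence time, averaged over species pairs.

6. We will report a range, checked against the bracket and a mitochondrial tree. A nearly identical copy shared with goats would send us back to the reads.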